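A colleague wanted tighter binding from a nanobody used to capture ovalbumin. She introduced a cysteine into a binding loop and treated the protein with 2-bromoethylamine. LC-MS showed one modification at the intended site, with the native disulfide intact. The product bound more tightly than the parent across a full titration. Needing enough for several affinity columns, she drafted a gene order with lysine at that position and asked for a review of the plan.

The order can go ahead. Lysine is the natural choice, because it closely matches the length and positive charge of the side chain she installed.

There would be reason to expect a loss of activity if she had made this side chain by adding cysteamine to dehydroalanine. That route erases the stereocenter at the alpha carbon and returns a mixture of D and L forms. An improvement might then depend on the D form, or on a loop rearranged during those reactions, and an expressed lysine mutant could miss it.

Her protein, however, was made by treating cysteine directly with 2-bromoethylamine. This reagent alkylates the sulfur and leaves the alpha carbon alone. The improved binder therefore already has the L configuration that a ribosome will supply, and there is no epimer mixture to investigate.

She should express the lysine mutant, confirm its mass and run the binding titration she would use for any new construct. Replacing sulfur with a methylene group is a small change, which that routine check covers. If binding is satisfactory, she can prepare the columns.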